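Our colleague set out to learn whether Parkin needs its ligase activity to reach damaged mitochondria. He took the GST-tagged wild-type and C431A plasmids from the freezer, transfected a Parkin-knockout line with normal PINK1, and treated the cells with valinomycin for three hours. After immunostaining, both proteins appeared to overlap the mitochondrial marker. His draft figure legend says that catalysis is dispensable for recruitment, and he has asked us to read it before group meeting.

The images are plausible, but the legend does not follow from them, because GST is a dimer.

Parkin ordinarily drives its own accumulation. It attaches ubiquitin to mitochondrial proteins, PINK1 phosphorylates that ubiquitin, and more Parkin docks. C431A cannot feed this loop and is poorly recruited as a GFP or HA fusion. A self-associating tag bypasses the loop, probably because one molecule bound to scarce phospho-ubiquitin carries others with it, perhaps with added avidity. His wild-type control could not expose this, since wild type translocates with either kind of tag.

He should repeat the work as follows.

1. Check the oligomeric state of each tag, and make wild type and C431A with HA or monomeric GFP. This pair is the real test of whether catalysis is required.
2. Run them beside both GST fusions in the same knockout line. He should expect both wild types and GST-C431A to translocate, while the HA or GFP mutant stays largely cytosolic.
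3. Include GST-Parkin carrying both C431A and A320R. Loss of recruitment would show that the rescue depends on phospho-ubiquitin binding.
4. Give every construct a vehicle control, and score more than 100 cells per condition in each of three experiments.
5. If he wants to confirm Parkin phosphorylation, run lysates on a Phos-tag gel.

For now, the legend should say only that GST-tagged C431A accumulates on depolarized mitochondria. The tag effect is documented for overexpression in one cell line, so these comparisons also check that it holds in his. It implies neither normal kinetics nor restored mitophagy.

The same behavior could serve him later. Coexpressing oligomeric Ash-Parkin C431A with an E2 fused to tetrameric Azami-Green captures their otherwise transient binding as fluorescent foci.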